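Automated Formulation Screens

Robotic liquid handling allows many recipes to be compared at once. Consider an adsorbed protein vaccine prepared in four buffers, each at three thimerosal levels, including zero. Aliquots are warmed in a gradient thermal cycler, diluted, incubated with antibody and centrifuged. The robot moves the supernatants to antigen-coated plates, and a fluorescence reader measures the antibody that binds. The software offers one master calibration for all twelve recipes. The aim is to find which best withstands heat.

Calibration should follow the recipe. The robot transfers dissolved thimerosal along with free antibody, and the preservative can shrink the maximum response and change the curve's steepness. It appears to act on the coating antigen or antibody, so a different detector offers no assured protection. Under a preservative-free master calibration, dim wells could be credited with antigen they never had.

Reserve an unheated portion of all twelve recipes at 4 °C, and process each beside its heated portions using the same dilutions. Fit each control separately to F = bottom + (top − bottom)/(1 + (x/EC50)^slope), where F is fluorescence and x is nominal antigen concentration. Configure the software to apply those plateaus and that slope within the recipe only. Percent retention is then 100 × control EC50/heated EC50. Compare recipes within one run, and merge calibrations only where unheated curves coincide.

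Direct evidence is limited to absorbance assays. Qualify the fluorescence version by checking curve shapes, 80–120% recovery of known dilutions and relative standard deviations within 20% for every recipe.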